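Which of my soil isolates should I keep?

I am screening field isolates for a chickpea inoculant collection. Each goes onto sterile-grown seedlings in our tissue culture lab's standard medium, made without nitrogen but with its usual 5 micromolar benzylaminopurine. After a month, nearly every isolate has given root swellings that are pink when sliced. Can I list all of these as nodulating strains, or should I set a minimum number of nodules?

The benzylaminopurine in your medium is a cytokinin, and at that dose it can make chickpea form pseudonodules without any rhizobia. By a month these can be pink inside and have peripheral vascular bundles, so an isolate that never infected anything could pass your screen at any cutoff.

Section the swellings through the middle, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Accept infection only where the central tissue has large cells with dark purple contents. If several sections contain just smaller cells with unstained interiors, call that swelling uninfected. Coloured walls mean nothing here.

Set your staining time using uninoculated seedlings on your medium and seedlings given a known chickpea symbiont with solvent in place of hormone. Add uninoculated solvent controls to catch contamination. Pink pseudonodules are not widely documented, and these plants will show whether your cultivar makes them.

Before listing an isolate, confirm that it nodulates sterile-grown chickpeas without cytokinin. You will need a separate assay to learn whether it fixes nitrogen.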